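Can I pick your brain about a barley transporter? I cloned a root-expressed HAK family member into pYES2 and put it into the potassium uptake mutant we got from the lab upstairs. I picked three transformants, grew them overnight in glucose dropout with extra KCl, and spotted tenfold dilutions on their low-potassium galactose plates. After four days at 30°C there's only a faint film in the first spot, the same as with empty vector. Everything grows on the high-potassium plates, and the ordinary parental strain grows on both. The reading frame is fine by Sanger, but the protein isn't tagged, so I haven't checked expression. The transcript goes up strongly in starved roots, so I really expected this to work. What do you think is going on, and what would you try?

My first suspect is the borrowed plates. If they're based on ordinary yeast nitrogen base, they contain about 75 mM ammonium, which inhibits many HAK transporters. The parental strain uses Trk1, so its growth doesn't rule this out. Ask for the recipe, and if it contains ammonium, switch to arginine phosphate medium without uracil at about pH 5.8, using agarose or washed agar to limit stray potassium.

Next is poor induction, since cells coming straight from glucose must switch on GAL1 while short of potassium. Pregrow in 2% raffinose with 50 mM KCl, induce with 2% galactose for four to six hours, and wash twice in water. If your high-potassium plates contained glucose, also check that the mutant grows on galactose, as some lab strains do so poorly.

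You can test both ideas in one round. Spot induced and uninduced cells on arginine phosphate galactose plates with 0.1, 0.3, 1, 3 and 50 mM KCl, alongside the original plates, and allow seven days. Include empty vector and, if possible, HvHAK1 in pYES2, since it is known to complement. Rescue only on the new plates implicates the medium, while rescue only after preinduction implicates the carbon shift.

If HvHAK1 works and yours doesn't, the transporter may need activating. Several plant HAKs, including Arabidopsis HAK5, work much better in yeast with CIPK23 and CBL1 or CBL9, so try coexpressing those. Meanwhile, make a C-terminal GFP fusion. No signal points to expression, so check for upstream ATGs and try an A-rich start context or codon optimisation. A perinuclear ring suggests ER retention, which weaker induction at 25°C may help. A vacuolar membrane signal could reflect its real location, since some HAKs work there.

Induction by starvation makes it a good candidate, but doesn't guarantee activity in yeast. If it still fails, I'd check localisation in plant cells and try complementing Arabidopsis hak5 or hak5 akt1.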